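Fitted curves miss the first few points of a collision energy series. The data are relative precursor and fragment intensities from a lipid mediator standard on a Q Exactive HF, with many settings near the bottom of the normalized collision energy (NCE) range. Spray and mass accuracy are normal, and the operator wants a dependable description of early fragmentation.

Suspect a plateau: these spectra often hardly change below about NCE 18. The cause is unconfirmed and the boundary may vary, so overlay replicates from 10, 18 and 20. Should 10 and 18 differ beyond scatter, keep the low settings. Should all three coincide, seek the edge higher up.

Once you find a plateau, count it as one energy and move the redundant acquisitions to just above its edge, about two units apart. Refit without the points below the edge, and read values only above it. Report any crossover already passed on the plateau as unresolved.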